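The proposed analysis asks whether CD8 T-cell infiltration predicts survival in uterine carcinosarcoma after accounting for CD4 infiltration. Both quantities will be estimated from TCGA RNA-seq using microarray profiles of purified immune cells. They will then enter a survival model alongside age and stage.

The predictors must be settled before outcomes are examined. These data give negatively correlated subset estimates even after standard trimming, probably because a few extreme tumor genes transfer signal between similar references. A survival model could therefore credit the wrong subset.

The initial fit will use nonnegative least squares after joint batch correction. Cell types correlated at 0.9 or above will be reduced to one, and each reference's top 1% most expressed signature genes will be excluded throughout.

For as long as Pearson's r between CD4 and CD8 is -0.3 or lower, we will pool every tumor's most expressed remaining signature gene, exclude that pool from all tumors and references, and refit. We will publish the exclusions and the first and last correlations. The last is a product of our stopping rule and offers no validation. Pruning itself is feasible but has no established accuracy benefit.

Subset survival claims will require surviving distinguishing markers and agreement with CD4 and CD8 staining in tumors with matched tissue. The coefficients lack a common scale, so we will neither sum them nor form a ratio. Should these checks fail or the anticorrelation persist, we will try one combined T-cell reference and restrict the survival question to total T cells.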